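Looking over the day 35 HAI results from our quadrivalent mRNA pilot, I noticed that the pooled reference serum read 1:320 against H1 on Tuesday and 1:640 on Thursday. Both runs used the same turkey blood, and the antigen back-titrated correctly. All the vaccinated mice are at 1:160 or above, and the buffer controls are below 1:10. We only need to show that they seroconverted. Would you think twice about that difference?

No, I wouldn't. A single twofold step is normal variation between HAI runs, and a serum with an endpoint near the boundary will readily read 1:320 one day and 1:640 the next.

Your conclusion has plenty of room. Even if the lowest vaccinated titer were a dilution too high, it would still be 1:80 against controls below 1:10. The usual seroconversion criterion, borrowed from human studies, is a rise from below 1:10 to at least 1:40, or fourfold from a detectable baseline. If you didn't test prebleeds, just say that the buffer group serves as the seronegative comparison.

Report the titers as measured, with geometric means and the number of responders per group, and note that the reference agreed within twofold. There's no need to repeat or normalize anything. If you later want to compare doses or formulations closely, run those sera together on one day.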